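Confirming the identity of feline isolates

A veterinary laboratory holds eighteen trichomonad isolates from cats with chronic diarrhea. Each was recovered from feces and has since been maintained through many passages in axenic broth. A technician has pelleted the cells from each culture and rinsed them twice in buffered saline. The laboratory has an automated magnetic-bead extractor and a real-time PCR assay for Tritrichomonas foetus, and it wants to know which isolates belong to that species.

Load the pellets straight into the kit's normal protocol, then run the PCR with the usual positive, negative and internal controls. Extra cleanup matters when the starting material is cat feces, which can carry inhibitors through magnetic-bead extraction in nearly every sample. In that case, washing 100 mg in 2:1 chloroform:methanol and extracting the dried solids can remove several cycles of delay. These isolates, however, are rinsed cells from long-established cultures, so no fecal material remains to be washed away. If the controls behave, read the results as they stand.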